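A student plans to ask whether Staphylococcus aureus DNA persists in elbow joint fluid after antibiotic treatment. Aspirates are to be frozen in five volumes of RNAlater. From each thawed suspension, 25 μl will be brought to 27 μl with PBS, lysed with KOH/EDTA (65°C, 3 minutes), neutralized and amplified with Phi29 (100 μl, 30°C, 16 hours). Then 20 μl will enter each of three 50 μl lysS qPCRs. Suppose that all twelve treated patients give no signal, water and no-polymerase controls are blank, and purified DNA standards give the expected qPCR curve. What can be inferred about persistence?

Before interpreting those negatives, follow the RNAlater through the protocol. It is a concentrated, mildly acidic, buffered ammonium sulfate solution, and nothing here removes it. Each 25 µl of suspension contains about 21 µl of it. Taking the stock as roughly 3 to 4 M, that leaves around 0.6 to 0.8 M ammonium sulfate in the Phi29 reaction and 0.25 to 0.3 M in the qPCR. These polymerases normally work with about 10 to 20 mM, so both reactions should be shut down.

The same salt undermines lysis. Ammonium consumes hydroxide and is in large excess over the KOH in a usual lysis buffer, so the mixture will never become alkaline enough to open staphylococci or denature their DNA properly.

The controls cannot reveal either failure. Purified standards show that the qPCR works in clean buffer, while blank water and no-polymerase controls are just what you would see with complete inhibition.

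Nothing can therefore be inferred about persistence, because these samples would very likely read negative even if rich in S. aureus DNA. Have the student purify DNA from the stored suspensions first, removing the salt and using lysostaphin or bead beating. Simply pelleting and washing could lose the free DNA that may remain after treatment, so recover that fraction too. Then carry joint fluid in RNAlater, spiked with a small known number of S. aureus cells, through the whole procedure, and include an internal amplification control for each patient. Only when those work will a negative mean that the DNA is below a defined detection limit.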